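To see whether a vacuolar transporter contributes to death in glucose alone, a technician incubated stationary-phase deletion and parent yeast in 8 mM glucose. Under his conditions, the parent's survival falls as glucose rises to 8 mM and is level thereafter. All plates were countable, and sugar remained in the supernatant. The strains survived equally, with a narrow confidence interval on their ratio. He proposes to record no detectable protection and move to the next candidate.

Matching counts arise when a deletion does little, or when glucose far exceeds what full killing needs and conceals a real rescue. The second explanation is a concern at the customary 110 mM. Here, however, 8 mM is where the parent's killing first levels off, so there is no excess to remove. His reading is sound. He should report log10(mutant survival / parent survival) with its confidence interval, state that no protection was detected at 8 mM, and go on to the next gene.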